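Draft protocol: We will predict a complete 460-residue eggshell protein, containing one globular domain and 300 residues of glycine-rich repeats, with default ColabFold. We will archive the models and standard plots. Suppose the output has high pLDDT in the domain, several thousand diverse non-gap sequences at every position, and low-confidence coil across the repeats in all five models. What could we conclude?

Comments: Truncation can destroy a predicted fold, but you are submitting the whole chain.

Coil over low-complexity sequence also raises the question of whether the predictor had anything to work with. Searches can leave such regions nearly empty, probably by suppressing biased matches. When ColabFold's MMseqs2 search does so, Jackhmmer can supply the missing sequences and reveal a candidate fold.

That explanation requires shallow coverage of the repeats. Yours would have thousands of sequences throughout, so little benefit is expected from another search, and the ordinary reading applies.

1. Keep the default alignment and its five models.
2. Report depth and pLDDT separately for the domain and the repeats.
3. State that AlphaFold2 predicts no stable fold for the repeats in the isolated chain, which is consistent with disorder but, like any prediction, does not prove it.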